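Someone examining skin scrapings naturally assumes that a slide without mites, eggs or fecal pellets holds no evidence of scabies. Yet blades slice mites apart and hatching breaks shells. The pieces can be dismissed as debris, so positives are undercounted.

A plankton counter may likewise call a diatom empty when its symbiont, Richelia, shows no orange fluorescence. In some blooms the symbiont is inexplicably red, like the host's chloroplasts, and disappears on filters. Each observer searches for too narrow a range of appearances.

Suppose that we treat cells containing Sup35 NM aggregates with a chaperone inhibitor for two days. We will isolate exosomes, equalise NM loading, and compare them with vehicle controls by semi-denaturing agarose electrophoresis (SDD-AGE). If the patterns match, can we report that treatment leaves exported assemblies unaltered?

Here too, a negative verdict rests on a restricted search, which cannot register changes outside its range. SDS-resistant polymers are the whole mites and orange symbionts, while small or detergent-sensitive assemblies escape proper counting. An active inhibitor could be called ineffective. Closer inspection cannot recover complexes that have already dissolved, so they must be stabilised first.

Matching SDD-AGE patterns can conceal large differences in small oligomers. Incubate intact exosomes in PBS with 0.005% glutaraldehyde for 15 minutes at 37°C, quench with Tris, and only then add SDS for PAGE and immunoblotting. Process exosomes with only soluble NM alongside them. These can smear even though their lysate stays monomeric, so a smear alone does not establish aggregation.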